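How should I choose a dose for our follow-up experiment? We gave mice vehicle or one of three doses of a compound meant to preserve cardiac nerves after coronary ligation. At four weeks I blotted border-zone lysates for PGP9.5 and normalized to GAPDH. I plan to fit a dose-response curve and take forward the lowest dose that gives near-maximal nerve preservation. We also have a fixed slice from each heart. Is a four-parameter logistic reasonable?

Best answer: Replace the readout before fitting anything. PGP9.5 is UCHL1, and cardiomyocytes make roughly three quarters of it in healthy mouse ventricle, though that estimate rests on limited evidence. They also drive its rise after infarction, so your curve could select a dose that preserves no nerves.

Stain your slices for PGP9.5, troponin T and tyrosine hydroxylase. In matched border regions, divide the area of fiber-shaped profiles outside myocytes by myocardial area. Check that tyrosine hydroxylase supports the pattern, average per heart, and choose your dose from those densities.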